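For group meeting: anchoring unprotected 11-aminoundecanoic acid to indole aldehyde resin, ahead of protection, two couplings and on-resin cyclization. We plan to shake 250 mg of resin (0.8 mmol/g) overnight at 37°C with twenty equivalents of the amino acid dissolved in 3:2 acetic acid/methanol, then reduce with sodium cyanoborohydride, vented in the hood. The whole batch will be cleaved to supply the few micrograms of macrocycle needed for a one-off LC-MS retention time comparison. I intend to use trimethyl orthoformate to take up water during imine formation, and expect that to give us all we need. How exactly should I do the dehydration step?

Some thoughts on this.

You have 0.2 mmol of aldehyde, so imine formation releases at most 3.6 mg of water, and twenty equivalents of amino acid is 4 mmol, or about 0.8 g. Assuming around 10 mL of solvent containing 0.1% water, that adds roughly another 0.5 mmol. A couple of millimoles of orthoformate would therefore cover everything.

What else could it do overnight in warm acid? It can convert the amine to a formimidate, formamidine or formamide, but 2 mmol should still leave ample free amine, particularly as water and acetic acid also consume the reagent. Dehydrating conditions in acidic methanol could also turn some of your carboxyl into methyl ester, which would block a later reaction at that end. Acetic acid is a weak catalyst and greatly outnumbers your carboxyl groups, so I would expect partial loss at worst. Protonation of the amine will slow condensation too, though the excess and the long incubation help.

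Would those losses matter? For a macrocycle of around 500 daltons, the theoretical yield is 100 mg, and you need a few micrograms. Even 5% useful loading followed by 1% through all remaining steps gives 50 micrograms. Esterified or formylated chains also differ in mass from the target, so they should not confuse an extracted ion trace. I'm confident that margin is enough for this purpose, and I would go ahead as planned.

Dissolve the amino acid in about 10 mL of 3:2 glacial acetic acid and dry methanol, warming if necessary, and add it to the swollen resin. Add 0.22 mL of trimethyl orthoformate, which is 2 mmol or ten equivalents, then cap and shake overnight at 37°C. Cool, open carefully, and add the cyanoborohydride directly to the same mixture, vented in the hood as you intend. No separate drying stage is needed.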